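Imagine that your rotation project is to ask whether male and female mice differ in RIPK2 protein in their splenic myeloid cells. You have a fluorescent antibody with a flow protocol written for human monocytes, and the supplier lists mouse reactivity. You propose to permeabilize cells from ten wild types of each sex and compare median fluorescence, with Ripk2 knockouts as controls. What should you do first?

Check that there is a signal to compare. Mouse reactivity doesn't ensure one. The antibody c41-2 recognizes mouse Lrrk2, yet wild-type spleen holds too little for its conjugate to exceed knockout background. Overexpressing BAC mice, with knockout fluorescence subtracted, get around that, but they measure overexpression. RIPK2 might behave quite differently. So titrate your antibody on two or three wild types and knockouts together, including RIPK2-overexpressing cells. If wild types separate, proceed with flow. If only the overexpressing cells do, try immunoblotting, because your question about sex concerns native levels.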